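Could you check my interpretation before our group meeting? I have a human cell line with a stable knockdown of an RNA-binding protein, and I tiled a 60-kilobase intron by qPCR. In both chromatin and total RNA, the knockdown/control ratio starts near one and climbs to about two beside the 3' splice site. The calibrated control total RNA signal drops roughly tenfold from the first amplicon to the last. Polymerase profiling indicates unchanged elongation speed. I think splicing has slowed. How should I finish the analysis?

Your reading is the right one. These ratios become deceptive when excised introns are degraded so slowly that their 3'-weighted signal cancels or reverses the nascent gradient. Your control total RNA drops tenfold, so degradation comfortably outpaces elongation, and you can proceed as usual.

Calculate the ratio at each amplicon for every biological replicate, and plot it with its error against position. Then fit the ratios using S(x) = F[(L − x)/v + 1/ks], where x is position, L is intron length, F is initiation rate, v is elongation speed and ks is processing rate. Hold v fixed, let F and ks change, and try several plausible baseline rates.

A longer wait for splicing adds the same amount of signal everywhere, which counts for most where the control is lowest. That explains your 3' rise, while the 5' ratio near one argues against much change in initiation.

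Finish by measuring the spliced/unspliced ratio and the mRNA half-life in both lines. A lower ratio with an unchanged half-life would confirm slower splicing.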